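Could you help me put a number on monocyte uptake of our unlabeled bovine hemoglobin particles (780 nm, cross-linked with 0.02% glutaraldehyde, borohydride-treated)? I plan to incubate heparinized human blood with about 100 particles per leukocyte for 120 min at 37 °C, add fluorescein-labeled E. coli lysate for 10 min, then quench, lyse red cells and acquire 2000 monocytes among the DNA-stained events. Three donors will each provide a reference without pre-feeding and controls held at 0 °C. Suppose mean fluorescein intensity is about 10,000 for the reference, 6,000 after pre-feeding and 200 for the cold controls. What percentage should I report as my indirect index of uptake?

Subtracting the cold background gives (10,000 − 6,000)/(10,000 − 200), or about 41% inhibition of lysate uptake.

Glutaraldehyde-cross-linked protein can fluoresce green, so ingested particles could add signal and hide part of that drop. However, they would need to contribute roughly 1,000 units, five times your entire cold background, to shift the index by ten points. That is unlikely after such light cross-linking, especially as borohydride reduces the fluorescent adducts and heme quenches emission. The blood's own autofluorescence is already covered by the subtraction.

Report about 41% as your indirect uptake index, calculating it for each donor and giving the mean and standard deviation.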